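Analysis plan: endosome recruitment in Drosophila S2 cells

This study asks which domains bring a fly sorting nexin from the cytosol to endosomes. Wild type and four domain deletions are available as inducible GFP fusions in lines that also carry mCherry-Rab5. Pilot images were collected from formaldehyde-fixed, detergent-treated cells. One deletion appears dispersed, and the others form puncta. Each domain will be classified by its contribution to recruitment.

Domains will be classified from the endosomal share of fluorescence in living cells at matched, near-endogenous expression. Using masks drawn from Rab5 alone, we will compute 100 × summed endosomal GFP / summed whole-cell GFP after background subtraction, with wild type and free GFP as references.

The pilot images will count as inconclusive. Extraction of soluble protein can leave normal-looking puncta despite a severe defect, even when another deletion appears dispersed, and processing can also abolish true puncta. Because evidence for these effects is mixed, every construct will be compared live and processed.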